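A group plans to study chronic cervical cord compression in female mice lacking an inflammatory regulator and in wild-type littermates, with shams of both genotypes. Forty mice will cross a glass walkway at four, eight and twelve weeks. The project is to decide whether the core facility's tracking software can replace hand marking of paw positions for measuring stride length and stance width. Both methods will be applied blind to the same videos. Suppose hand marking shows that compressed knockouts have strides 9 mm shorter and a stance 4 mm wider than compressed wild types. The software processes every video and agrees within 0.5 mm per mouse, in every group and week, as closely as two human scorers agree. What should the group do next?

The project asks whether software can stand in for hand marking of two measurements. The relevant comparison is therefore between the disagreement of the methods and the differences the group needs to detect.

The genotype differences are 9 mm in stride and 4 mm in stance, while the methods agree within 0.5 mm per mouse. Even if every knockout were mismeasured in one direction and every wild type in the other, the contrast would shift by only 1 mm. That is about a ninth of the stride effect and a quarter of the stance effect. Random errors would shrink further with about ten mice per group, to under 0.2 mm on a group mean, probably well below the variation between animals.

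The most plausible failure would be software that tracks healthy paws well but loses dragging or poorly placed ones. Agreement in every group and week answers that, since it includes the impaired knockouts and the latest stage. Quietly discarding difficult recordings could also flatter the result, but every video was processed. Blinding makes it unlikely that scorers were steered toward the software's values, and a second human would do no better than the software does.

Walking speed and body size can both change stride length, so they matter when interpreting why the knockouts differ. They act on the same footsteps for both methods, however, and do not undermine the substitution. Likewise, a shared calibration error would affect hand marking equally. Averaging per mouse could conceal errors on single steps, but the mouse is the unit of analysis, and step-to-step variability is not one of the proposed outcomes.

Another validation cohort would take at least twelve weeks and more surgery to narrow an error that is already too small to change the conclusion.

The group should adopt the software for stride length and stance width and proceed with the compression study, ending routine hand marking. Its one precaution should be to keep the software version, settings and camera arrangement fixed. I am highly confident in that decision for these two measures on this walkway and across this range of impairment.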